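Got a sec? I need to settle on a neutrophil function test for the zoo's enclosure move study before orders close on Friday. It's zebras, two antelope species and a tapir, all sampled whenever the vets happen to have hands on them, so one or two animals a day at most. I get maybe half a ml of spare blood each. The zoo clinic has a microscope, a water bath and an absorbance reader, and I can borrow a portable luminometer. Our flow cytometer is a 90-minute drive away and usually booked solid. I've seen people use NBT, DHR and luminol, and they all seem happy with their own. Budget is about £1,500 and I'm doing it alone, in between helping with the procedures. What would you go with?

I'd go with luminol on whole blood, using the borrowed luminometer. It needs only microlitres, involves no cell separation and can be done on site whenever an animal turns up. DHR gives better per-cell information, but your cytometer access rules it out.

Order luminol, PMA, DMSO, HBSS with calcium and magnesium but no phenol red, heparin tubes and luminometer tubes. That should come to well under £1,500. As a starting protocol:

- Dilute 10 µl of heparinised blood to a final 200 µl in warm HBSS with 100 µM luminol. Avoid EDTA, which suppresses the response.
- Run duplicates with about 1 µM PMA and duplicates with vehicle alone. Freeze the PMA as single-use aliquots in DMSO and dilute it just before use.
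- Keep the tubes at 37 °C in the water bath, read every five minutes, and use the area under the curve. Start with 30 to 45 minutes for the antelope, but at least 90 for the zebras and tapir. Horse blood can take nearly an hour to peak with PMA, and its relatives may be slow too, though that's uncertain.
- Make a smear and do a white cell count, so you can express results per neutrophil. Stress changes neutrophil numbers, which can look like a change in function.

Since you're helping with procedures, choose a delay you can always meet, such as an hour after collection, and hold the blood at room temperature until then. Record the drugs used and the time from darting or restraint to sampling, because capture itself affects the response.

Try each species before the move if you can, checking the PMA dose and that the curve turns downward before you stop, then fix that species' recording time. Antelope may give much less light than zebras, so compare each animal with itself before and after.

If you can't keep the same luminometer throughout, or can't stay with it for a full run, use the NBT slide test instead. It is coarser, but you can fix the smears and score them blind later. NBT is cheap enough to add to Friday's order as a backup.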